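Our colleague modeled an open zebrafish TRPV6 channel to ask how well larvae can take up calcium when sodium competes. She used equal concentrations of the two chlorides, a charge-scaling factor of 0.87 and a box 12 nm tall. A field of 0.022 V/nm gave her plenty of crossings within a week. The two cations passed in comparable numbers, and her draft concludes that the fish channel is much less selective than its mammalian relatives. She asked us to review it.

The conclusion is premature, chiefly because of the voltage. Effective voltage is scaling factor times field times box height, so hers is 0.87 × 0.022 × 12, or about 230 mV. Calcium-selective pores rely on resident calcium to hold sodium back. In simulation, a preference of a few dozen to one near 100 mV can all but disappear by 200 mV. Her counts could therefore come from a highly selective channel.

Most of her effort should go into new mixture runs at 0.0096 V/nm or less, corresponding to about 100 mV at most. Calcium may cross only a few times per microsecond, so she should budget tens of microseconds across replicates. Any mammalian model needs the same effective voltage, and the existing ratio should appear separately.

Before launching, she should confirm that both ions and charged side chains are scaled, overlapping NBFIX corrections are removed, and the calcium radius reproduces a Ca–water oxygen distance of 0.242 nm. The factor 0.87 may not transfer to her protein. She should tune it against experimental conductance near 100 mV, validate with other cations or mutants, and adjust the field accordingly.

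At both voltages, she should compare filter occupancy and sodium conductance with and without calcium. Conductance is Nq/(tV), using the crossing count, unscaled charge, duration and effective voltage. Strong suppression at only the lower voltage would implicate her field. Linear single-salt currents would settle nothing.

Each ratio needs a counting interval, which will be wide if sodium events are rare. Free-energy profiles provide a further check, provided they include the incoming calcium that displaces the bound ions. Their barriers will not predict driven counts.

The threshold and mechanism are uncertain for this channel, so her own voltage comparison must decide the matter. Neither series would establish that the real protein loses selectivity at 230 mV.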